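Preparing a sample can remove its least secure parts, which then seem never to have existed.

Antibodies can capture RNA–DNA hybrids from purified yeast DNA, yet miss those at a freshly activated gene while a continuously active control gene reads well. The new hybrids probably fall apart during extraction and digestion.

Likewise, labelling a fish retina for a visual pigment's RNA can give low counts of cone cells, although the visible cones stain cleanly. Harsh processing probably dislodges patches of them. In both cases, convincing survivors conceal the shortfall.

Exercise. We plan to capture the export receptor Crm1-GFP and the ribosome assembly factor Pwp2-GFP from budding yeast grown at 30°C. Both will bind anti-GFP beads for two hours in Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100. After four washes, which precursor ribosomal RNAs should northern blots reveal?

Solution. Partners are counted only after extraction and washing, which some associations withstand better than others. Pwp2 corresponds to the control gene or the surviving cones, and should recover 35S and 23S. Crm1's cargo corresponds to what goes missing, so a blank lane could be mistaken for a lack of binding.

This buffer can indeed leave Crm1 at background for every pre-rRNA, including nucleolar 35S, although the reason is unknown. Bind and wash instead in 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40, with protease and RNase inhibitors. With that complete recipe, and no added Ran, expect Crm1 to enrich 35S, 27S and 20S over an untagged control.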